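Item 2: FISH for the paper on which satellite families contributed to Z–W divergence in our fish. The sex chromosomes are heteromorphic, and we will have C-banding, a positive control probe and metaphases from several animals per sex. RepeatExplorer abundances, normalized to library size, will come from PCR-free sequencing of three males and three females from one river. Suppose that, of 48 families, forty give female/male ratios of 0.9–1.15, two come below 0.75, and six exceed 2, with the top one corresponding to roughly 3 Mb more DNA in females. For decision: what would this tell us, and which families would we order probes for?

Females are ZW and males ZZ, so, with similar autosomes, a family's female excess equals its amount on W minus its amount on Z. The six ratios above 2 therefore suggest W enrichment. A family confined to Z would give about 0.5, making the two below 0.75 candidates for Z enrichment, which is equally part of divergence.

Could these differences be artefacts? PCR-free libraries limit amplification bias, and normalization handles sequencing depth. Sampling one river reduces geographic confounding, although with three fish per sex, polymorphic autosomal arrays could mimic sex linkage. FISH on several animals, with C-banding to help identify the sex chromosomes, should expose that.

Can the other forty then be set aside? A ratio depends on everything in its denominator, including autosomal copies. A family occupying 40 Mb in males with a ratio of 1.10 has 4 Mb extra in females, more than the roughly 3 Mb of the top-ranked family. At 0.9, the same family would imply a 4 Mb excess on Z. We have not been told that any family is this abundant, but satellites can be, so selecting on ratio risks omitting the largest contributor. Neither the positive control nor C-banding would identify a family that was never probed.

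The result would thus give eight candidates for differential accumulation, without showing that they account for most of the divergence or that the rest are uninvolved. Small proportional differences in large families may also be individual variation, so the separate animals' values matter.

Would even an exact measurement of the sex difference find every relevant family? It would not, because reads count copies without locating them. A family with 2 Mb on the long arm of Z and 2 Mb on the short arm of W gives no female excess, whether expressed as a ratio or in megabases, yet it plainly distinguishes the two chromosomes. We cannot tell whether our fish has such a family, but any selection based only on sex bias risks leaving it out. Some probes must therefore be chosen regardless of bias, and abundant families are reasonable choices because they can conceal the largest blocks.

I would order sixteen probes, covering the eight biased families and eight highly or moderately abundant ones from the forty. That split is a practical compromise, with no guarantee of how many will prove informative. Hybridize them to several animals of each sex, recording position as well as brightness. The paper can then count any family that consistently differs between Z and W, and leave the thirty-two unmapped families unresolved.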